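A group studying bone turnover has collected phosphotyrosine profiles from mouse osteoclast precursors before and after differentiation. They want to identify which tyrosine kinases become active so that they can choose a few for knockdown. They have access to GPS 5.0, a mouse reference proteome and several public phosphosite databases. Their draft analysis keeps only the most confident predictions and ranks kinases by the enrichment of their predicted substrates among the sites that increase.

Question 1. Why might the draft point to the wrong knockdown targets?

Answer. Kinases with similar substrate sets receive similar enrichment scores. If their models all favour the same sites, keeping only top predictions leaves that common core. For human GPS 5.0 tyrosine kinases, overlap grows with stringency and joins distantly related enzymes, so one active kinase could make several others look active. The direction in mouse has to be measured.

Question 2. What should the group calculate first?

Answer. They should obtain unfiltered scores on their reference proteome and retain known phosphosites, handling any additional predictor or kinase class separately. They then build tyrosine sets at false-positive rates of 15%, 9% and 4%.

At each rate, they compute J = shared sites / sites in either set for every pair, and count kinases having any partner at about 0.5 or above. This count matters most. Independent sets covering fractions p and q of sites would give J ≈ pq/(p + q − pq). Drawing the overlapping pairs as a network shows whether clusters follow families.

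Next they count kinases per site at 4%, bin sites by how many databases list them, and compare adjacent bins with Kolmogorov-Smirnov tests. Counts that climb with listings suggest a bias towards well-studied sites, although such bias is not a proven cause of rising overlap.

Question 3. How do those calculations decide the analysis?

Answer. The group should take the rate with the least overlap that still covers enough sites, with 15% as the starting candidate. If overlap increases on tightening, they should remove the sites assigned to the most kinases and recalculate. A marked fall supports a common core. Kinases that remain strongly overlapping at the chosen rate are ranked as one group. Distinct sets are not necessarily accurate, so the knockdowns must still test the assignments.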